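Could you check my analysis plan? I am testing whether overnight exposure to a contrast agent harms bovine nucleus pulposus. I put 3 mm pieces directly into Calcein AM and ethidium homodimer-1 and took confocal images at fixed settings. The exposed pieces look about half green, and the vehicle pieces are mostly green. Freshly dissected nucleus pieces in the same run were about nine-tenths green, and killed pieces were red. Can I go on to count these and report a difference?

Your freshly dissected pieces already stain well under the same procedure, and that is what settles the matter. Direct staining misleads when calcein misses living cells in dense matrix while ethidium still marks dead ones. This is chiefly a problem in the outer annulus, where even fresh tissue can appear almost wholly dead and needs collagenase beforehand. You are measuring nucleus, and your matching live control clears the expected level of roughly 85%. There is no reason to add digestion.

Go ahead with the existing images. Choose counting thresholds using the fresh and killed pieces together, and hold them constant. With the treatment labels hidden, count at least three fields per piece at comparable depths, staying clear of tissue damaged by the blade. Divide green cells by the sum of green and red cells, and multiply by 100.

Average the fields for each disc, and compare contrast agent with vehicle across animals. If the gap holds, report it as reduced nucleus pulposus viability after overnight exposure.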